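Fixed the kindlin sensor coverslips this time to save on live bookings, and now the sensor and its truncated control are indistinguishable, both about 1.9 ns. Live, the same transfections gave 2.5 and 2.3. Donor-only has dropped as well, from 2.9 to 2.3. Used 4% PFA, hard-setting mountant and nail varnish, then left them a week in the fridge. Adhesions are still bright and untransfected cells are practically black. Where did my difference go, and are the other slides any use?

Your difference was most likely lost to the mountant and fixation. The donor-only drop shows that the fluorophore itself has changed: hard-setting media shorten lifetimes through their higher refractive index and chemical environment, and nail varnish solvents can add to that. Curing and PFA can also alter the sensor's conformation, and fixation doesn't reliably preserve load. Apparent FRET efficiency went from about 14% and 21% live to 17% for both, so rescaling won't recover the difference.

The other slides are fine for localisation and adhesion size, but I wouldn't trust them for tension. I'd do this next:

1. Try rescuing one set of sensor, control and donor-only. Peel off the varnish, soak the coverslips off in warm PBS, wash and image in PBS. Only use the rest if the gap returns, since donor recovery alone isn't enough.
2. Measure fresh samples of all three live, fix for 10 minutes in warm, methanol-free 4% PFA, wash and remeasure in PBS that day. Glass-bottomed dishes let you revisit the same cells.
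3. If the gap survives, mounting or storage was responsible. Keep future samples unmounted in PBS, dark at 4 °C, and image within a day or two alongside matched donor-only cells.

If the gap disappears with PFA alone, stay live, and save bookings by using multiwell dishes with saved stage positions.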